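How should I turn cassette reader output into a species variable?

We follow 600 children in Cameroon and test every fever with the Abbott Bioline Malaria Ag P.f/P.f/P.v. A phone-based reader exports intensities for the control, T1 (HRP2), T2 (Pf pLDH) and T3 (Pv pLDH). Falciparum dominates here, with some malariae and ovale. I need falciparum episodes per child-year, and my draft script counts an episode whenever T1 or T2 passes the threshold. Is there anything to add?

Best answer: Give T2 alone its own category, and don't count it as falciparum even provisionally. That pattern appears to be the usual result for malariae and ovale on this kit, probably because they share pLDH epitopes with falciparum. Your script would add those episodes to your falciparum incidence.

For tests with a valid control, do the following.

1. Store each line separately, and take a dried blood spot before treatment.
2. Label T2 alone "malaria positive, species unresolved". It counts towards all malaria, but enters falciparum incidence only once confirmed.
3. Label T1, with or without T2, as falciparum, and T3 alone as vivax. Either can conceal a coinfection, and a negative can miss malariae or ovale.
4. Don't use intensity to separate species. A modest malariae infection can give a darker T2 than a heavy falciparum infection.
5. Have unresolved children treated promptly under national guidelines, covering possible falciparum.
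6. Identify the species by PCR for all four, or by expert microscopy. Recall children with ovale to assess relapse prevention, and investigate hrp2/3 deletions only in PCR-confirmed falciparum.

You can estimate the falciparum share of T2-only results as dF / (dF + 0.86M + 0.8O). F, M and O count detectable single-species falciparum, malariae and ovale infections, and d is the fraction of falciparum showing only T2. With hypothetical counts of 500, 40 and 20, and d = 0.02, only about one in six is falciparum.

Those coefficients rest on little evidence, especially for ovale, and results from other labs are mixed. Cross-reaction may also be rarer at low densities. Tabulate your patterns against PCR, substitute your own rates, and calculate T2 specificity separately for each non-falciparum species, since good performance against vivax can mask the problem. If you can't confirm the cases, report incidence both without and with them.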